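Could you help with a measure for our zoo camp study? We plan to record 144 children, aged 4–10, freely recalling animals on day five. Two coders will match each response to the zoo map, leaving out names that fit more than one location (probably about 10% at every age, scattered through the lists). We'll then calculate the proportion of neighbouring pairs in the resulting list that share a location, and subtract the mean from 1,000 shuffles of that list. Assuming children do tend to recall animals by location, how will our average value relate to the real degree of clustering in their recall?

The obvious reading is that your average measures how much more often children name animals from the same location consecutively than chance predicts, so real clustering will give a positive value.

What could undo this is that dropping names shortens lists and joins animals that were never neighbours. The shortening is handled by shuffling the same edited list, which gives a baseline with the right length and mix of locations. The joins affect roughly one pair in ten. Those animals were usually two steps apart, so they will tend to share a location less often than true neighbours, though often still above chance. Even if they carried no clustering at all, you would lose only about a tenth of the effect, turning a true 0.30 into roughly 0.27. Scattered omissions will not systematically create clustering, and a similar rate at every age gives little room for a spurious age trend.

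The obvious reading holds. Your average will be positive and close to the real above-chance clustering, erring slightly on the low side.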